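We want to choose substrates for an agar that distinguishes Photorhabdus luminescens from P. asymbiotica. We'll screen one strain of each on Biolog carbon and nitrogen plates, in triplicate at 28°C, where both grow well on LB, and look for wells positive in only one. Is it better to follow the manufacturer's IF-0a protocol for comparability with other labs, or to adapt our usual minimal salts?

People will warn you that the species differ in temperature tolerance, but both of yours grow well at the temperature you've picked.

Look instead at how much rests on negatives. A blank test means "cannot use this" only if everything else in the well allows activity. Standardising the background doesn't guarantee that, and an unsuitable one can give the same misleading blanks in every replicate and every lab.

One laboratory reports that IF-0a inhibits Photorhabdus growth and respiration. The mechanism is unknown, and I wouldn't assume that your two strains suffer equally. You could miss a useful substrate because both look negative, or pick a useless one because just one falls below your threshold.

Adapt the salts. You want M9 without ammonium, at pH 6.8, made from 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, plus 1× Dye Mix A. The tested strains couldn't use inorganic nitrogen, so give the carbon plates 0.05% Casamino Acids. Much more can colour the negative control and obscure your differences. Give the nitrogen plates 20 mM D-mannose in its place. Suspend each strain in the matching mix to 85% transmittance, dilute it 1:100 in that mix, and load 100 µL per well.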